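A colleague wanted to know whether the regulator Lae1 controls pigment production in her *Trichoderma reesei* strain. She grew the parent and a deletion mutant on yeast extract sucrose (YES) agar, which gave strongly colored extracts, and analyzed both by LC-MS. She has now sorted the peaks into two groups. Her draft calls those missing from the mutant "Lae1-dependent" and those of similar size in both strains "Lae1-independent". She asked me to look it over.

The second label claims more than these plates can show. An unchanged peak means that Lae1 is dispensable for that compound on YES, and it might still be essential on another medium.

This happens with the corresponding regulator in *Aspergillus niger*. Without LaeA, that fungus keeps making asperrubrol, atromentin and JBIR86 on YES, yet it loses them on Czapek yeast autolysate (CYA) agar. CYA yields slightly fewer compounds but is the better single medium for exposing dependence. Whether *Trichoderma* behaves similarly needs a direct check.

I would ask her to grow parent and mutant side by side on YES and on a leaner agar such as CYA, keeping incubation and extraction identical. For each compound, she should divide the mutant's peak area by the parent's, separately for each agar. A ratio near one on YES and near zero on CYA means that YES concealed a requirement. If neither strain makes the compound on CYA, it remains untested there. She should confirm losses in a complemented strain and name the medium beside every conclusion.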